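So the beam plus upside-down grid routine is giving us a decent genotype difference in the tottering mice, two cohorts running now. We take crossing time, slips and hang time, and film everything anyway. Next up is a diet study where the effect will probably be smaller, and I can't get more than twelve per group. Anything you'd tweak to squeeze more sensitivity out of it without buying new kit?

Test every mouse before the diet starts, randomise within sex and baseline performance, and use baseline as a covariate in the analysis. Removing stable differences between mice is probably your biggest gain. Spread each diet over as many cages as possible, since cage is the experimental unit for shared food.

Pick one primary outcome from your two existing cohorts, favouring the most repeatable. My bet is hindpaw slips, scored blind and averaged over three to five crossings on each of two days, after training to a plateau. Track weight, because diet can change hang time through that alone.

Try scoring your grid videos for pauses and hanging by the forepaws alone, per minute hung. Ataxic mice tend to pause more and free their hindpaws less, so more releases may mean improvement. That's uncertain in tottering, so check against beam slips within each genotype first.

Handling can trigger dystonic attacks in tottering mice, so keep the time of day and handler constant, run the beam first, and decide beforehand how you'll record and repeat trials interrupted by attacks.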